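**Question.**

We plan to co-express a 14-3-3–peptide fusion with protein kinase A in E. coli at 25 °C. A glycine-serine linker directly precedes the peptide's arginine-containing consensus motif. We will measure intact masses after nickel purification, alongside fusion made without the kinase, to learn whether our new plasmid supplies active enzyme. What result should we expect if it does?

**Model answer.** An abundant catalyst is being offered several possible targets, and in such conditions it often modifies more than the intended one. This kinase can apparently phosphorylate a linker serine lying before the arginines, and 14-3-3 can then hold that segment backwards. In a low-resolution structure, the wrong residue might be named as the bound phosphoserine.

For that to mislead us, the conclusion must depend on which serine carries the phosphate or enters the groove. Ours concerns only whether the kinase works. Linker phosphorylation may well occur, but it would demonstrate activity too.

Expect the fusion to gain about 80 Da per phosphate, possibly giving several peaks. Run the comparison as planned, and take any such series that appears only with the kinase as evidence of active enzyme.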